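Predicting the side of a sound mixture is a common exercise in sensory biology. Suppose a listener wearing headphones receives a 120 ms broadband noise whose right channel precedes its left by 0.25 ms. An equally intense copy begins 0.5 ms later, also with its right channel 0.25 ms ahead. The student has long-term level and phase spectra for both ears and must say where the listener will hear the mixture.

Long-term spectra can mislead when overlapping copies carry opposite interaural time differences. Average phase is then neutral, and if level differences alternate across frequency, the lead wins even against a strong cue at 500–750 Hz.

Here both copies carry the same time difference. They are separated by 0.5 ms in each ear, so the notches match and no level difference arises. Read the spectra in the ordinary way, dividing unwrapped interaural phase by 2πf at frequency f. This gives a right-ear lead of 0.25 ms, so predict an image on the right.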